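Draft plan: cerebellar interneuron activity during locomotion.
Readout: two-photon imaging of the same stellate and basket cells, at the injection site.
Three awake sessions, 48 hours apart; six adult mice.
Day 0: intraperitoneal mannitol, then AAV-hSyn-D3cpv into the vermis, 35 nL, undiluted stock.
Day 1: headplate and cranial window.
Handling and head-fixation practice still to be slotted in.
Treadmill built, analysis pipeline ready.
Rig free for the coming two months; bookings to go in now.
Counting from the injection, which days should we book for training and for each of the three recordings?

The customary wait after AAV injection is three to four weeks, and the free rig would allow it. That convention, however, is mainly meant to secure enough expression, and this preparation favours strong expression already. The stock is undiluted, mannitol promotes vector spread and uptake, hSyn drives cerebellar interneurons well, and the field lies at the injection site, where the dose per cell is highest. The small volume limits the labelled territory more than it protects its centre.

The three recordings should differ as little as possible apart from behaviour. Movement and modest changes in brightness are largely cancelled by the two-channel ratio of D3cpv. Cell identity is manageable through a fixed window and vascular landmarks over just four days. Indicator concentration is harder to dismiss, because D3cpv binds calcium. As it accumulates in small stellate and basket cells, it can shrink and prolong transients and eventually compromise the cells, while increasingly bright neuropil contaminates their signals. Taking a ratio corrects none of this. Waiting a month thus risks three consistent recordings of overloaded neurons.

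How soon are the cells bright enough, and how long do they then stay healthy? The plan gives grounds for asking, but no argument from it will supply either date.

The experimental evidence is thin but fairly specific. With this construct, interneurons near the injection can be bright enough by days 3 to 4, then develop beaded axons and die a few days later. Mannitol can extend their usable period from about six days to about twelve, give or take a couple. Taking the cautious end of that empirical range makes day 10 the deadline. Three sessions span four days, so they must begin by day 6, and most habituation has to precede surgery.

Book handling and treadmill familiarization for the week before injection, short head-fixation practice on days 3 and 4 provided the mice have recovered well, and recordings on days 5, 7 and 9. To see whether the timing holds for this batch, take a stack of the same cells at each session and on day 12, and flag any recording made shortly before beading, swelling or cell loss.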